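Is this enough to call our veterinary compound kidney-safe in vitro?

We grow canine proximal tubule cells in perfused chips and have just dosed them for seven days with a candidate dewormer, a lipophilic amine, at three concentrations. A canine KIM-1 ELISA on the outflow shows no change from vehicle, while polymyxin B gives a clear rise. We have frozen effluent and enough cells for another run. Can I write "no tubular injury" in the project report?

Best answer: Count dead cells in the chips and confirm that the drug reached them before you write that.

KIM-1 appears in effluent only if cells express and shed it. In human tubule chips, it can stay flat at ten times a concentration that kills cells, even while polymyxin B raises it. Your control therefore shows only that polymyxin-type injury registers. Evidence for such misses is thin, and their frequency is unknown, so check your canine system directly.

1. Repeat the full week with every dose, vehicle and polymyxin B. Choose group sizes from the variation between chips. A two-day plate assay is no substitute, since it can make a damaging dose look harmless.
2. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C. Count at least three random regions per tubule. Calculate percent viability as 100 × (nuclei − dead cells) / nuclei, with one value per chip.
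3. Measure parent drug and metabolites by LC–MS/MS in inlet medium, effluent and cell lysates. Lipophilic cations stick to plastic and accumulate in cells, so empty effluent is ambiguous. Metabolites demonstrate uptake, and a cell-free chip helps estimate device losses.
4. Sequence RNA from parallel chips for sublethal changes, and test altered pathways functionally, for example with adhesion or cell cycle assays. Confirmation in monolayers is indirect. Distrust a proposed cause of death that fails to track toxicity across related compounds.
5. Compare the results. Extra death with unchanged KIM-1 is injury the marker missed. Write "no detectable injury" only if direct measures are also negative and exposure is confirmed, preferably in cells from several dogs.

For now, write that KIM-1 release did not increase at the nominal concentrations and that injury remains undetermined.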